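An empty chromatogram seems to say that a bacterial reactor has made no peptide. Yet cells with weakened outer membranes can release plenty that acid extraction misses, probably because vesicles enclose it. Small-plate cultures assay normally, so validating the method on them gives false reassurance.

Similarly, when lipid fails to pass between cells separated by a fine-pored insert, contact appears necessary. Unfiltered donor medium can nevertheless transfer it, possibly because the insert holds back large carriers. In both cases, an apparent absence may reflect something standing between the material and its detector.

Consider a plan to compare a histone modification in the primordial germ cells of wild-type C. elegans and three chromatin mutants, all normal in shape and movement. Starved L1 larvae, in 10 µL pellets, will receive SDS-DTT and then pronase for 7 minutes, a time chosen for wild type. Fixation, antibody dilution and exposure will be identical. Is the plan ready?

It assumes that access established in one sample holds for the rest. Wild type is the reassuring small-plate culture, and the larval covering is the vesicle or insert. Any mutant that opens slowly could stain weakly and be wrongly reported as depleted of the modification.

The barrier cannot simply be dissolved or omitted here, since cells must stay beside their neighbours, and a long digestion for everyone risks destroying the fast strains. Normal-looking strains can require 7 minutes or 15–30, and nobody knows why. Replace the fixed time with an endpoint. During digestion in 100 µL of 15 mg/mL pronase, inspect a drop from every tube every few minutes. When fragments and dust-like single cells begin to increase, add 900 µL of L-15 with serum. Disregard negative staining from any strain still intact at 30 minutes.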